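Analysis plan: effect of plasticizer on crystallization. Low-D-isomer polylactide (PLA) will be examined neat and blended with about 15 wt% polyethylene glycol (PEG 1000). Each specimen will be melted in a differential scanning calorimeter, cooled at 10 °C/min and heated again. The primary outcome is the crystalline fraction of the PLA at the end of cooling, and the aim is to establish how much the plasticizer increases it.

Cooling heat reflects both the amount and the form of the crystals. Neat PLA forms a little α′. The blend forms α, although its peak below 100 °C and its pre-melting exotherm suggest α′. Following those signs would inflate its crystallinity by about three-tenths.

We will assign cooling and reheating separately. Specimens withdrawn after cooling will undergo X-ray diffraction against neat PLA crystallized at 85 °C (α′) and 140 °C (α).

Heat per gram of PLA, integrated from the melt to T (°C), will be divided by c + 0.74T − 0.0011T² J/g. We will set c to 45.7 for α patterns and 20.9 for α′ patterns.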